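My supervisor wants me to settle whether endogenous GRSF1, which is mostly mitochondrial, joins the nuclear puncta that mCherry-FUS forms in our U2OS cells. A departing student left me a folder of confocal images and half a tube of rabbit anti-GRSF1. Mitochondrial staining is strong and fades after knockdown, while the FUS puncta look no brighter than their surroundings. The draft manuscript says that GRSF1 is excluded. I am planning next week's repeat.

The draft assumes that this antibody would see GRSF1 inside a punctum, and nothing in the folder shows that. Antibodies can label their target in mitochondria, nucleoplasm and even cytoplasmic aggregates, yet overlook it in nuclear puncta. I could stain for mCherry, but that might work perfectly while GRSF1's epitopes stay buried. Had the puncta shown staining that vanished on knockdown, I could stop here. As it is, I need to try this very antibody on puncta with visible GRSF1 in them.

1. I'll fuse GFP to GRSF1 without its mitochondrial targeting region, making sure that the antibody's epitopes survive and the protein reaches the nucleus.
2. My first repeat will include fusion-only and fusion-plus-FUS coverslips beside the experimental samples and usual controls.
3. All will share one fixation, permeabilisation and anti-GRSF1 protocol, with a far-red secondary to avoid both tags.
4. I'll pick puncta from the GFP image. For GFP and antibody in turn, enrichment will be punctum intensity minus background, divided by local nucleoplasmic intensity minus background.
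5. In those same cells, I'll confirm that diffuse or cytoplasmic fusion stains, so I know the construct is recognised. I'll include low expressers and choose separate exposures for the much fainter endogenous protein.

If antibody enrichment follows GFP within FUS puncta and endogenous staining stays flat, I'll change "excluded" to "no detectable enrichment". If GFP is enriched without the antibody, recruitment is undetermined. I could then vary fixation, permeabilisation or antibody and repeat the control, or tag the endogenous gene, although none is a proven cure. If the fusion never joins FUS puncta, I have validated nothing there.

A truncated, overexpressed protein only tests detection, so I won't treat its colocalisation as proof of native recruitment or FUS binding. Support for this concern is limited and qualitative, with cause and frequency unknown. My own coverslips will show whether it matters here.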